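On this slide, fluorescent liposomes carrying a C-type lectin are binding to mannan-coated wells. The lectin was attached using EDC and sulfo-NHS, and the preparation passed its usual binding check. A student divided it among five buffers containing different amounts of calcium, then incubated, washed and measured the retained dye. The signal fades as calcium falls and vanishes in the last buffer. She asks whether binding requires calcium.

Your first instinct is to subtract the blanks and plot signal against calcium. Go ahead. You would hesitate if these were five separately coupled mutants, because even with matching lysines they might attach in different amounts or orientations, and you would want one defined anchoring site. But she divided a single working preparation after coupling, so every sample began with the same attachment. Subtract each buffer's blocker-only reading, check as usual that the liposomes retain their dye, and read the curve as calcium-dependent binding.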